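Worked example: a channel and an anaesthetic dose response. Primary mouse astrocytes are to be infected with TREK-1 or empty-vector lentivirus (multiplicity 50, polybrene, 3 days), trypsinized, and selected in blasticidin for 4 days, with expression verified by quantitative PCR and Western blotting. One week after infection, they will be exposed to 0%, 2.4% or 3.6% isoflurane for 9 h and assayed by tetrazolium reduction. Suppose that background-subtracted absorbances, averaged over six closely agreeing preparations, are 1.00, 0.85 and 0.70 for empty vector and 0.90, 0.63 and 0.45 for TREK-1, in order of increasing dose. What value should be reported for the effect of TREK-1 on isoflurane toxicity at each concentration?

The two groups start from different baselines, so the first question is whether transduction has itself affected viability. Both receive virus, polybrene, trypsin and blasticidin, yet TREK-1 cells give 10% less signal without anaesthetic. That could reflect fewer cells or a cost of over-expression, and dividing by each group's own 0% value removes it. If this handicap were the whole explanation, exposed TREK-1 cells would read 0.765 and 0.63. The observed 0.63 and 0.45 are well below those values.

Tetrazolium assays were developed largely on proliferating cell lines, and they count cells only insofar as dye reduction per cell stays constant. Primary astrocytes are adherent and reduce the dye readily, so they suit the method. Their slow division also makes a growth difference over nine hours an unlikely source of so large a gap. Isoflurane can, however, alter metabolism without killing. Any proportional effect shared by both groups cancels in the comparison, while an extra effect in TREK-1 cells is part of the response being measured. This leaves the calculation intact, although describing the loss as cell death would require counts or a membrane-integrity assay.

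Relative to their own unexposed controls, empty-vector cells retain 85% and 70% of their signal. TREK-1 cells retain 0.63/0.90, or 70%, and 0.45/0.90, or 50%.

The result to report is that TREK-1 over-expression increases the isoflurane-induced loss of tetrazolium-assessed viability by 15 percentage points at 2.4% (30% versus 15%) and by 20 points at 3.6% (50% versus 30%). Equivalently, the retained fraction is 0.82 and 0.71 times that of empty vector. The 10% deficit at 0% should be reported separately as a baseline effect.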